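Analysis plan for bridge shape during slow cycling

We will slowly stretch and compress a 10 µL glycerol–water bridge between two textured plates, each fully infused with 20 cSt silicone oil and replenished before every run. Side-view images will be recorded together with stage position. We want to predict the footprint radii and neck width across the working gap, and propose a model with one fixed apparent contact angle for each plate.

The fixed-angle model is appropriate. It would fail if an infused plate faced plain silanized glass, because oil crossing the bridge leaves that glass with a wider angle range and a nearly stationary edge. In this design both plates are well infused. Each carries a continuous oil film with negligible hysteresis, so both ends will be treated as slippery.

The analysis will proceed as follows.

First, we will calibrate the images against a length standard and convert stage position to gap. We will locate each plate surface and extract the bridge outline from every frame.

Second, we will obtain one apparent angle per plate from a calibration cycle. We will fit the outline just outside the small oil meniscus, extend it to the plate surface, and measure the angle through the aqueous phase. Values from stretching and compression will be pooled, because the direction of travel makes a negligible difference on these surfaces.

Third, we will calculate the bridge volume by integrating its circular cross-sections along the gap. This supplies the volume constraint for each run.

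Fourth, we will solve the axisymmetric Young–Laplace equation at each gap, holding the volume and two angles fixed and allowing both contact radii to change freely. Gravity will be included, using the liquid's density and its effective surface tension measured with the oil present. The model needs no pinning rule or separate advancing and receding limits.

Finally, we will compare predicted footprint radii and neck widths with images from cycles not used for calibration. We will plot the differences against gap and carry the scatter in the angles and volume through to the predictions.

We will report a single predicted curve for each dimension, covering both directions of travel, with one constant angle assigned to each plate.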